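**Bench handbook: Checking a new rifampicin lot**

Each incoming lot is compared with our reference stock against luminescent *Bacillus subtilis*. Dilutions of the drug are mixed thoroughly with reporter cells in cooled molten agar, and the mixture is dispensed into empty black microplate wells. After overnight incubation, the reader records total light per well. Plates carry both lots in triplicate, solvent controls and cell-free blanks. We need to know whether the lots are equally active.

Agar causes trouble when an antibiotic must diffuse outward from a colony. Cells at the wall may escape and keep the well bright, which is why producer screens should receive their reporter in broth. Here the drug is distributed throughout the agar before it sets, so the edge and center receive the same dose. Keep the usual procedure.

1. Confirm that solvent controls are bright and consistent and that blanks are low, since both anchor the calculation.
2. Calculate the fraction of light remaining as (well − blank mean)/(control mean − blank mean). This puts both lots on one scale.
3. Retain intermediate values. With no competing colony in the well, partial dimming reflects the drug, and a background-only cutoff would waste information.
4. Fit a dose-response curve for each lot and find the concentration that halves the signal, because shifts are easiest to measure there.
5. Divide the new lot's value by the reference value. Accept the lot if the ratio meets the laboratory's established tolerance, which allows for normal assay variation.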